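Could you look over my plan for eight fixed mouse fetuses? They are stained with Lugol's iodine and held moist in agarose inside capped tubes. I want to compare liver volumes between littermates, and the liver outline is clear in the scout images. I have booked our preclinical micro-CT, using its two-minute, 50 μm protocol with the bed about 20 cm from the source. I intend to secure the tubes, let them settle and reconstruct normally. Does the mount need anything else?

Your mount is fine as it is. Extra protection matters in submicron scans, where delicate tissue spends a long time beside the source and radiant heat can blur or deform single-cell layers. That is when I would wrap the tube in reflective Mylar. Two minutes at 20 cm will cause negligible warming, so a wrap has nothing to fix here. Secure the tubes, let them reach room temperature, and scan and reconstruct normally. Keep staining and segmentation consistent across the litter, since preparation can shrink the livers.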